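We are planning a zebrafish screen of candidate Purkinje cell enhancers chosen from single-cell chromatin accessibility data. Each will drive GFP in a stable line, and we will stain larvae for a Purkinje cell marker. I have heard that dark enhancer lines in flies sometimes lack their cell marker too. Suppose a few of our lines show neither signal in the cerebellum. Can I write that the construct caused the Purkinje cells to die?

No, that would go beyond your evidence. In young adult Drosophila with synthetic Kenyon cell enhancers, GFP-negative lines can indeed lack Dachshund staining while sister lines at the same landing site work. Cell death is just one candidate explanation. The cells might have changed identity, or they might be sitting there with an inactive enhancer and a marker that is weakly expressed or poorly stained. In fish, treat the pattern itself as something to look for.

Stain dark larvae, a working line and the parental stock together for GFP, your marker, nuclei and a second Purkinje cell label. Image the whole depth of the cerebellum. Check that the marker appears in any other cells that normally express it, and repeat the stain if those or the controls fail.

Where Purkinje cells look normal, report no detectable enhancer activity at that stage. Where the marker is confirmed missing, an outcross or an independent founder is worth trying. For those lines, write that GFP and the marker were both undetectable, and list the enhancer as unresolved.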